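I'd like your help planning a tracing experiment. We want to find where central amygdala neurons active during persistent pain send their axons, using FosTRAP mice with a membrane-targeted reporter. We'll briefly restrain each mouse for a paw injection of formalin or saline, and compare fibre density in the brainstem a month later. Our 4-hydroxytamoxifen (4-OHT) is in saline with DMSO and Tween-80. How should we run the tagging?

I'd start with the fact that everything will be judged against animals that also undergo a procedure. If that procedure triggers the same readout, it raises the floor and hides genuine effects. Testers of antiviral coatings run into this with uncoated steel, which can itself remove much of the recoverable virus over a long wet exposure, leaving a good coating little to add.

For you, restraint and the needle raise the floor, because both activate the central amygdala. Tag too soon and you'll fill those neurons' axons in both groups. A real pain-related projection could then look no denser than in controls, and you couldn't tell which fibres belonged to which cells.

So base the 4-OHT delay on how well formalin stands out from saline, even though Fos peaks at about an hour. Two hours is still too early for saline labelling to settle. At five it is close to unstimulated levels, and formalin labelling holds up. Inject paws at 9:00 and give fresh 4-OHT, 50 mg/kg, at 14:00. That interval has only preliminary support, so before tracing, count cell bodies and confirm that saline mice resemble 4-OHT-only mice.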